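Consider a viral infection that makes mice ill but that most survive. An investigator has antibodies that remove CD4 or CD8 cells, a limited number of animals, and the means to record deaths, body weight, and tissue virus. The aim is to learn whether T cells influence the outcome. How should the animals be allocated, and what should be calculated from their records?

Survival reflects both viral control and immune injury, and T cell subsets can restrain each other, so their effects need not add.

Write the surviving proportions as S0 for controls, S4 and S8 for single depletions, and SB for both. Define a = S4 − S0, b = S8 − S0, and the interaction I = SB − S4 − S8 + S0. Then SB − S0 = a + b + I. A positive interaction can cancel two large losses, leaving combined depletion looking harmless.

Separating these terms requires all four groups from the outset. Independent variances add, so the standard error of I is approximately √Σ[S(1 − S)/n].

Test each depletion against control by log-rank at 0.05/3. For 80% power, detecting a fall from two thirds to one fifth takes about 25 mice per group, and a fall to two fifths takes 70–80.

Survival also omits recovery, so maintain depletion, weigh daily, and measure survivors' virus near three weeks.

Reversal is known from one immunodeficient model, and several others lack it. Check yours with corrected comparisons of combined against single depletions.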